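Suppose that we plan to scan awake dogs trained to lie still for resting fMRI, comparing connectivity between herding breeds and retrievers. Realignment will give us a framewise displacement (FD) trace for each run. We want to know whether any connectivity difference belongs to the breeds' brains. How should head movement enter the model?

Describe each trace with more than its mean. FD records successive movements, so shuffling them changes rhythm and persistence, and concentrating them creates spikes, all without changing the mean. Equal means therefore cannot guarantee equal motion. In young adult humans, magnitude carries only about half the variance across FD features.

So compute each run's mean, spread, skewness, maximum, wavelet band variances and Hurst exponents. Average per dog, standardize, and extract principal components. Start with five, checking how many dogs need. Their effect on connectivity is unsettled, so compare breeds on them and report the connectivity difference under mean FD alone and with components added.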